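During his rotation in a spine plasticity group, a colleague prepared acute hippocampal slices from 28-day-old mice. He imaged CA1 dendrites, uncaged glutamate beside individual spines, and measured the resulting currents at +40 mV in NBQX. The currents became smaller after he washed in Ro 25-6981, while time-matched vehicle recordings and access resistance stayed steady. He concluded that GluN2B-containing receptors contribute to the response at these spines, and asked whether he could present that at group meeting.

His interpretation is sound. Ro 25-6981 gives false reassurance about GluN2B independence when an outcome, such as NMDA-induced spine shrinkage, follows agonist binding without needing ion flow. He measured the current itself, so that concern does not apply and he has no reason to change antagonists.

He should calculate 100 × (1 − final amplitude/initial amplitude), average within each mouse, and show the vehicle values alongside. He can present this as the percentage of current sensitive to the drug, remembering that some GluN2B-containing receptors are only partially inhibited.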